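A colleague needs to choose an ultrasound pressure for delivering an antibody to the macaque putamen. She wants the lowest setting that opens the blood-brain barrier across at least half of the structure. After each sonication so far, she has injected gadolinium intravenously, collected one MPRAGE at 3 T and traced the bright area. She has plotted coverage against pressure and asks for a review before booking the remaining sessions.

Measure coverage with T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE) before settling on a pressure. Weak, patchy leakage can disappear into the gray and white matter contrast of MPRAGE, which could lead her to use more pressure than necessary. Moving to FLASH risks the opposite error, since vessels carrying gadolinium remain bright and may count as covered tissue. SPACE offers a subdued background and also suppresses flowing blood.

The sessions should run as follows.

1. Collect the registration MPRAGE and any susceptibility or oxygenation images before contrast.
2. Prepare SPACE with TR 700 ms, TE near 6.4 ms, 0.5 mm isotropic resolution and a 128 × 128 × 96 mm field of view. Keep the vendor's T1 values for train length, bandwidth and flip angles.
3. Pilot the protocol, shortening the train for blur and adding averages for noise. Scan repeatedly to select a delay after injection.
4. Administer 0.1 mmol/kg of gadolinium, or 0.2 mL/kg of a 0.5 M agent. Match the sonication-to-injection and injection-to-scan intervals across pressures.
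5. Align SPACE with the anatomy and outline enhancement throughout the beam path, as the skull can split the opening.
6. Verify dark large vessels and an unenhanced opposite putamen. Examine candidates in three planes, rejecting slow veins and choroid plexus.
7. Divide the outlined volume within the putamen by the total putamen volume, and rebuild the plot from these values.

Any improvement in volume accuracy is unquantified, and experience differs between laboratories. She should therefore add a post-contrast gradient echo scan to the first sessions, swapping the order each time because enhancement evolves. For both images, she can calculate contrast-to-noise as (target mean − mirrored mean) / noise standard deviation. The final plot will describe where gadolinium entered, so antibody delivery needs its own confirmation.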